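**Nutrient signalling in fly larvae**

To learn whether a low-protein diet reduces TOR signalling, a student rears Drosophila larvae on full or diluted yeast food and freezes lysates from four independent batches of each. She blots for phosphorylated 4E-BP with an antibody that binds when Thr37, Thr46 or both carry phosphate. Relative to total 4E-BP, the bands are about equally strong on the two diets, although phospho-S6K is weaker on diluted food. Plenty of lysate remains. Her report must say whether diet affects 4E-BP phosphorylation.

A report of "no effect" could miss a large response. A molecule that drops from two phosphates to one still binds this antibody, so the double form can fall while the single form rises and holds the band steady. Approximately,

band fold change = f × single fold change + (1 − f) × double fold change,

where f is the single form's share of baseline signal. Direct evidence for such masking is limited, so test for it by separating the forms by mass.

1. Choose a protease that keeps both sites on one fly peptide and spares the epitope. Calculate masses, including missed cleavages, adding 79.97 Da per phosphate.
2. Denature, reduce, alkylate and digest 100–200 µg of protein per sample, using equal amounts.
3. Spike every digest equally with heavy synthetic standards for the single form, the double form and an unmodified 4E-BP peptide. Desalt on C18.
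4. Capture overnight at 4°C with the blotting antibody covalently coupled to magnetic beads. Capture the unmodified peptide on separate beads with its own antibody.
5. Wash with PBS, 10 mM ammonium bicarbonate and water. Elute as small spots onto a MALDI target with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid.
6. Confirm identities by reflector mode or MS/MS, then quantify in linear mode.
7. For each form, divide the endogenous/standard ratio on diluted food by that on full food. Divide again by the unmodified peptide's fold change, since diet can alter 4E-BP abundance.
8. Repeat captures to estimate technical variation, and check that any quantified missed-cleavage versions agree.

Report the two forms separately. A fall in the double form is a response even when the band is unchanged. Peak heights across forms do not give occupancy, because capture and ionisation efficiencies can differ, and locating the single phosphate requires MS/MS.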